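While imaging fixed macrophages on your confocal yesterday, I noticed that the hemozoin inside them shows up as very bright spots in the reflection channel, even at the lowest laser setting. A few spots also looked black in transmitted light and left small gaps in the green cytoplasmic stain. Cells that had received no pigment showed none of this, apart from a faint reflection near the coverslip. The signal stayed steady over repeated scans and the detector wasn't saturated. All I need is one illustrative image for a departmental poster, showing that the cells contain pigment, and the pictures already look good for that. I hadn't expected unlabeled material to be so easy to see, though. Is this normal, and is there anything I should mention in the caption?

Yes, that's normal. Hemozoin crystals have a high refractive index and scatter light strongly, so reflection imaging shows them well without a label. They also absorb light, which explains the black spots, and they exclude the cytoplasmic stain, leaving gaps. Reflection doesn't bleach, and the faint signal near the coverslip is just the glass interface. With your pigment-free cells as a control, the images are fine for the poster.

The caption could read, "Fixed macrophages containing hemozoin, detected without labeling by confocal reflection (white), with cytoplasm in green." Add the stain name, pigment dose, incubation time and scale bar length, and say whether it is a single section or a projection.

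I'd pick a single section through the middle of a cell, where the spots sit within the green cytoplasm. If there's room, add a small untreated panel with the same display settings.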